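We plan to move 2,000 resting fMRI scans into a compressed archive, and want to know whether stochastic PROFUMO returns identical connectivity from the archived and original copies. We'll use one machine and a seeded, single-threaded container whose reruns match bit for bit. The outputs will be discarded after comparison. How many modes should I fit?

Best answer: Random differences between runs would be the obvious concern, but your container already removes them.

Choosing a mode count does impose structure, and a fit pushes structural mistakes into its estimates. At about 25 modes, distinct activity within a network probably gets lumped together, generating spurious edges. In cohorts like yours, connectivity becomes sparser and far more consistent across people at 100–150, so long as the additional modes aren't eliminated.

For that distortion to mislead you, however, it would have to differ between the things being compared. You are comparing each scan with its own copy through a deterministic calculation. Identical inputs will give identical edges, spurious ones included, so lumping cannot create a mismatch.

An ordinary 25-mode fit will do. Run it on both copies with the same seed and subject order, subtract the matrices, and look for any nonzero entry.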